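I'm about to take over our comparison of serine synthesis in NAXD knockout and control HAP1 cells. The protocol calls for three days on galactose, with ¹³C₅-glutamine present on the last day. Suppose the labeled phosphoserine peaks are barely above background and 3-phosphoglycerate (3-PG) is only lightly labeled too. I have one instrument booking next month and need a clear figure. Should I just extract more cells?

More cells would give me bigger peaks with the same small labeled fraction. Glutamine does detect this block, but I need more label in 3-PG to see it clearly.

I'd be tempted to rule out glucose, since growing the knockout on it hides the phenotype. A 10- or 30-minute pulse after galactose growth still reveals the block, though, and labels 3-PG well and similarly in both lines.

So I'll seed 250,000 control or 500,000 knockout cells per well in six-well plates, give them 24 hours in IMDM, wash, and switch to galactose. About 72 hours later, I'll spike [U-¹³C₆]glucose into that same medium. There is no established best dose, so I'll pilot a few.

I'll extract in 4:1 methanol/water at −20 °C, then run ion chromatography–MS for 3-PG and phosphoserine and HILIC–MS for serine. After correcting for natural abundance, I'll plot M+3 over the sum of M+0 through M+3. My figure will put the precursor beside both products, so readers can see where the knockout's labeling drops.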